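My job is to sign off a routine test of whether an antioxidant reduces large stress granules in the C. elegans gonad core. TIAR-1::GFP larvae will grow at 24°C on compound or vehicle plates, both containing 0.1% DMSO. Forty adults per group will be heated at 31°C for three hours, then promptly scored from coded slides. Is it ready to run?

Most reviewers would query the solvent, but it's matched between groups.

What stops me is the long, mild exposure preceding a stronger one of the same kind. An organism's past can set its baseline in every arm of a test. Probiotic bacteria can look safely serum-sensitive just because they grew in rich broth. Here, warmth could flatten the vehicle response, leaving even an effective compound nothing to reduce.

It isn't ready. After rearing at 24°C, fewer than one worm in ten makes large core granules, possibly owing to acclimation, and normal oocyte granules disguise the problem. I'll specify 20°C from hatching for both groups, heating 18–20 hours after mid-L4, and CGH-1 staining if the GFP silences. Heated vehicle controls should reach about 85% before we judge the compound.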